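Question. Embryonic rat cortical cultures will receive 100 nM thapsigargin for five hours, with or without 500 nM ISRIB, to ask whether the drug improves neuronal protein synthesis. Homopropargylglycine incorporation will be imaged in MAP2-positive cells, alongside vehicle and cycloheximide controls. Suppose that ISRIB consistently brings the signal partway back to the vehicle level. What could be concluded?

Model answer. Glial contamination is the obvious concern, but only MAP2-positive cells are scored.

The drug is being judged on one output of a branching pathway. Outputs can respond separately, which misleads whenever one is used to infer another. In these neurons, ISRIB can restore some translation while leaving ATF4 nearly intact, for unknown reasons. Laboratories differ on this, so a claim about ATF4 would need its own check.

Here, however, the question concerns only protein synthesis, which is the very thing measured. ATF4 may well stay high, but neither its persistence nor its loss could change the answer. Read the comparison as usual, with no added assay: ISRIB partly restores protein synthesis in these stressed neurons.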